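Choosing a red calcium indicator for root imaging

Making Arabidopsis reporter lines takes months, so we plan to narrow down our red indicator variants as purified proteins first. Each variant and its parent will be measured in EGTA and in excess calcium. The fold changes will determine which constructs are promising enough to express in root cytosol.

A screen in EGTA buffer alone might undersell a good variant. Purified jGCaMP8f brightens at zero calcium in 2 mM MgCl₂ and loses some three quarters of its range, while its F366H and F366A mutants lose much less. That is not established for our red indicators, so check before discarding any.

1. Split every protein, parent included, in EGTA buffer at root cytosolic pH and growth temperature, to reflect its intended use.
2. Give one half about 1 mM free Mg²⁺, since cytosol contains magnesium. Give the other KCl of matching ionic strength to control for salt.
3. Read triplicates before and after saturating CaCl₂ at unchanged pH. Divide after by before to obtain the range.
4. Divide each variant's range by the parent's, because margins can change while ranks hold. If magnesium moves any ratio beyond replicate scatter, shortlist with magnesium. Otherwise, retain the ordinary shortlist. This says nothing about affinity or kinetics.
5. Image the finalists in stimulated roots beside the parent and an established indicator, as purified range may not predict performance there. Keep the lines that report best.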